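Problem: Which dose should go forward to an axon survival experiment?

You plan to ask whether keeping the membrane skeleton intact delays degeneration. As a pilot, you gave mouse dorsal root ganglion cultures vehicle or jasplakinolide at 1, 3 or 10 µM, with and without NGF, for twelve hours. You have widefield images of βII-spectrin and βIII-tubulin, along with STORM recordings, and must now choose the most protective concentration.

Solution: Rank doses on coverage and periodicity separately. At 10 µM, most regions stay ordered but some lose spectrin, so choosing by periodicity alone could leave you testing survival with an incomplete skeleton. Select distal axons by tubulin, since even healthy proximal ones can look poorly periodic. Divide spectrin-positive centerline length by total centerline length, and also calculate the autocorrelation peak near 190 nm minus the trough near 95 nm. Favor a dose that keeps both near NGF-fed vehicle values. Whether lower doses avoid gaps is unestablished, so check each drug-only control.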